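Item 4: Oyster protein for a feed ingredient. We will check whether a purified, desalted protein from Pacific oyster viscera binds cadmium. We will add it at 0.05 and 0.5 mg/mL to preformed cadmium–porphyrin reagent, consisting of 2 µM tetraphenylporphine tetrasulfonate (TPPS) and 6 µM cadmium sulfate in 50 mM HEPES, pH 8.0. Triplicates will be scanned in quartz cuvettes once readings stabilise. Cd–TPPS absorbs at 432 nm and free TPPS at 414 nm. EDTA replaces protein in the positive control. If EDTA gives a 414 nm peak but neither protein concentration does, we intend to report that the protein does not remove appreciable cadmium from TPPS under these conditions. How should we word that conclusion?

Our EDTA and protein cuvettes start with the same reagent, and we are assuming that any porphyrin stripped of cadmium will look the same in both. With EDTA, it is released into buffer and absorbs at 414 nm. In the other cuvettes, it is released beside a protein. TPPS has a large hydrophobic face and four negative charges, so it can bind proteins, which commonly shifts its Soret band to the red and can broaden it. Metal-free, protein-bound TPPS could therefore sit in the 420s and blend with the 432 nm band. We could have substantial removal without any 414 nm peak, while EDTA behaved perfectly.

Would two concentrations protect us? For an illustrative 50 kDa protein, we would have 1 and 10 µM against 2 µM TPPS. The reagent also contains at least 4 µM cadmium outside the porphyrin. The low dose might bind only some of that surplus, while the high dose might strip the complex and also capture the released dye. Both would look negative. The surplus further means we cannot infer an absence of cadmium binding, although our wording already avoids that claim.

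Other differences matter less. Desalting limits carried-over chelators, 50 mM HEPES should prevent the bulk acidification that produces protonated TPPS near 434 nm, and waiting for stable readings reasonably covers slow exchange. None of these tells us where metal-free TPPS absorbs with this protein present.

We shouldn't conclude from the missing 414 nm peak alone, because masking by protein binding is a real, though unproven, risk. We'll scan cadmium-free TPPS with protein at both concentrations alongside the assay. We write "the protein did not remove appreciable cadmium from TPPS under these conditions" only if the samples retain their 432 nm band and are clearly distinguishable from those references; without that, the negative is uninterpretable.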